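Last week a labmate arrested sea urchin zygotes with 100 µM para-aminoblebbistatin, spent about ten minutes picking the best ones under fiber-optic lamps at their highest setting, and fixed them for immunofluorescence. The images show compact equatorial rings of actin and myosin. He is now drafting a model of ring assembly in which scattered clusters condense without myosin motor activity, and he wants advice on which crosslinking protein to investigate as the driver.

He should repeat the fixation before choosing a protein. Although this inhibitor is considered photostable, 5–7 minutes of intense white light can restart constriction without washout, so his rings may have condensed through recovered myosin activity during sorting. He should keep a fresh treated culture under foil and fix it unsorted in dim light. Because evidence for release is only qualitative, he should also expose a sibling sample to his lamps at a matched temperature. If the covered embryos show broad bands of clusters and only the lit ones show compact rings, his images do not support motor-independent condensation.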